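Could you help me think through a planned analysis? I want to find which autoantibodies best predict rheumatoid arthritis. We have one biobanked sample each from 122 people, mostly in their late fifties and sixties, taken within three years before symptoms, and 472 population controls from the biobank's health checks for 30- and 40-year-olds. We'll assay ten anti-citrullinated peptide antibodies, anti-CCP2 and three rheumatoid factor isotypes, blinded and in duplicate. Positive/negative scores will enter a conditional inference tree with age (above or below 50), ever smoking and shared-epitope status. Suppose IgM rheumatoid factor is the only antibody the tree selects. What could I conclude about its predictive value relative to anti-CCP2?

Suppose the tree names IgM rheumatoid factor, the duplicates agree, the blinding holds, and yet anti-CCP2 is really the better predictor. The error would have to lie somewhere that assay controls cannot see, and the obvious place is the choice of comparison group.

Every control is about 30 or 40, whereas most cases are over 50. Age therefore separates the groups almost perfectly, through recruitment alone, and will almost certainly be the first split. The over-50 branch will contain only cases, leaving nothing for any antibody to discriminate. Most of the 122 cases thus drop out of the antibody comparison. Including age looks like adjustment, but adjustment requires cases and controls of overlapping ages.

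Any antibody split must then come from the under-50 branch, which compares the controls with a minority of cases, perhaps a few dozen at most. Rheumatoid factor and anti-CCP2 are correlated, so a handful of people could decide which wins. Once one is chosen, too few cases may remain for the other to reach significance. An unselected antibody can therefore be nearly as good, or better in the wider population.

Dropping age would not repair this. Rheumatoid factor positivity becomes more common with age in healthy people, more so than anti-CCP2 positivity, so young controls would flatter its specificity. Even a few extra percentage points of false positives would substantially lower its predictive value for an uncommon disease.

The result would show only that IgM rheumatoid factor gave the strongest split among the younger participants in this sample. It would not show that it outperforms anti-CCP2, or that anti-CCP2 adds nothing. That comparison needs controls matched on age, sex and sample storage time, followed by direct comparison of sensitivity at equal specificity and of each antibody's added value. Anti-CCP2 would still be expected to be the more specific marker.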